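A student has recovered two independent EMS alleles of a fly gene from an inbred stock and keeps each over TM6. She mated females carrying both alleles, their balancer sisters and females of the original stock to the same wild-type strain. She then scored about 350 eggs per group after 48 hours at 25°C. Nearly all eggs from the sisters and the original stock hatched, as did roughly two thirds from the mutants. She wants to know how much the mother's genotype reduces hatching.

Most people would first subtract the mutant hatch rate from the control rate. Whether that works follows from how eggs are lost.

To hatch, an egg must survive both the ordinary failures of its stock and any harm from the mutation. Call these survival probabilities b and m. If they act independently, mutant mothers give a hatch rate of b × m, while control mothers give b.

The comparison therefore requires b to be similar across groups. That can fail when an inbred parent carries recessive fertility defects that are masked in balancer sisters. The parent may then hide an effect, while the sisters exaggerate it. The warning is a gap between the controls. One would then stage timed embryos and compare genotypes with and without those stalled where the parent's embryos fail.

Here, both controls hatch nearly all their eggs. Thus b is close to one, there is no appreciable parental defect to separate out, and the ordinary calculation is right.

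1. For each group, calculate h = 1 − unhatched/n, where n is the number of eggs scored.
2. For each control, calculate the deficit d = h(control) − h(mutant). Here it is roughly 30 percentage points either way.
3. Independent eggs give each rate a variance of h(1 − h)/n. Add the two variances and take the square root to obtain the standard error of d.
4. Report d ± 1.96 standard errors. If replicate cages vary appreciably, calculate uncertainty from the cage rates instead.
5. Estimate relative survival as m = h(mutant)/h(control), since b cancels.

Wild-type fathers give every embryo a functional copy of the gene, and the two independent alleles complement unrelated recessive EMS lesions in the mothers. The student can report a partial maternal effect from her counts, without staging embryos.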